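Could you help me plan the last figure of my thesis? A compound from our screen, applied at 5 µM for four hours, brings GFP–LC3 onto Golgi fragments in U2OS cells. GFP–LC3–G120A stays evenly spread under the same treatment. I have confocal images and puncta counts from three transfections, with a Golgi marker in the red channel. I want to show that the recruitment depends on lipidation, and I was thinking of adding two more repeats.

Spend that time testing both reporters in cells that cannot lipidate LC3. Your U2OS cells make untagged, lipidated LC3, which may be recruited ahead of the mutant. G120A can therefore look diffuse in ordinary cells yet form puncta in a knockout, and further repeats would not reveal this.

1. Get ATG5-knockout U2OS cells and the line they came from. Blot both with and without chloroquine. The knockout must show no LC3-II.
2. Transfect each line with each reporter separately.
3. Treat the four combinations with vehicle, your compound, or two hours of starvation, for twelve groups. Only parental cells with normal GFP–LC3 should gain puncta on starvation.
4. Within each combination, subtract vehicle puncta per cell from treated puncta per cell. Never borrow the parental baseline, because knockouts build up p62, which gathers unlipidated LC3 into aggregates.
5. Use your red channel to check that the fragments form in knockouts and that the new puncta sit on them.

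Read the knockout counts first. If both reporters respond, recruitment can occur without lipidation, whatever G120A did in parental cells, although lipidated LC3 may still be preferred. If neither responds, while the fragments form and the parental response holds, you have support for a requirement. If only the normal reporter responds, investigate residual or ATG5-independent lipidation.

Then check endogenous LC3. Extract vehicle-treated and compound-treated cells with saponin and blot what remains, with a membrane protein as loading control. A compound-dependent rise in retained LC3-I, without LC3-II in the knockout, supports lipidation-independent association. Seeing that rise in parental cells too argues against a knockout artifact.

The evidence for masking is narrow, competition is only a proposed cause, and nobody knows how often compounds behave this way. Until you have the new counts, write that G120A was not recruited in cells containing endogenous lipidated LC3, and leave the requirement open.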